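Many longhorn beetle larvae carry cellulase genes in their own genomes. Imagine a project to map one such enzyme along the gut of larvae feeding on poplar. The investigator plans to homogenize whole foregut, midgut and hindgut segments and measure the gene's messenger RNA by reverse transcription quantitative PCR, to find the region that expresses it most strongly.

Whole segments can mislead when the aim is to compare enzyme activity in the food passing through each region. In oak-fed adult *Odontotaenius disjunctus*, for instance, most midgut cellulase and xylanase activity remains with the wall, so regions are ranked by their collected contents. Here, however, the quantity measured is the insect's own transcript. It is made in the cells of the wall, wherever the protein eventually acts. The whole segment is therefore the right sample, and contents alone would omit the cells of interest.

1. Choose larvae of the same stage and feeding condition, and treat each as a biological replicate.
2. Dissect in cold, RNase-free saline. Remove adhering fat body and divide the gut at consistent landmarks, cleaning the tools between regions.
3. Freeze each segment immediately in liquid nitrogen, because RNA degrades quickly in gut tissue.
4. Homogenize each whole segment in lysis reagent, purify the RNA, and treat it with DNase.
5. Check RNA concentration and integrity. Reverse transcribe equal amounts, including controls without reverse transcriptase.
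6. Use primers specific to the beetle's gene, and run a dilution series to confirm efficient amplification without inhibition from the wood.
7. Amplify the target and at least two beetle reference genes that are stable across regions, with no-template controls. Normalizing to these genes allows for differing amounts of microbial RNA.
8. For each sample, calculate ΔCq as the target Cq minus the mean reference Cq. With efficiencies near 100%, relative expression is 2^(−ΔCq).
9. Compare ΔCq among regions, accounting for segments that come from the same larva.

Proceed with whole segments, and report the region with the highest normalized transcript level as the site of strongest expression.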